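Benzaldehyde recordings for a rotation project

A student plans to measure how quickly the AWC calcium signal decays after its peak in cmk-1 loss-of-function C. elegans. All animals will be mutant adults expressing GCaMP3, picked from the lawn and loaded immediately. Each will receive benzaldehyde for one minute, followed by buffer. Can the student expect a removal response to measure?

Yes. Immediate loading is a problem for wild-type adults, which lack an evident removal response until they have spent time without food. Reports on that vary by lab, so anyone adding wild-type controls should test both genotypes fed and starved. The suppression requires CMK-1, however, and these mutants respond in either state.

1. Confirm the strain and choose adults from a well-stocked plate, so that genotype and feeding history are uniform.

2. Dilute the benzaldehyde freshly, because it oxidizes on standing.

3. Prime the lines and verify sharp switching, since slow washout would distort the time course.

4. Load each worm promptly and note when it left the lawn, to keep handling consistent.

5. Record a baseline, the one-minute pulse and enough time in buffer for the signal to fall, as a truncated trace gives a poor decay estimate.

6. Keep illumination low, so that bleaching is not mistaken for decay, and fit the falling phase of the background-corrected ΔF/F.

Go ahead and record the mutants directly from the lawn.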